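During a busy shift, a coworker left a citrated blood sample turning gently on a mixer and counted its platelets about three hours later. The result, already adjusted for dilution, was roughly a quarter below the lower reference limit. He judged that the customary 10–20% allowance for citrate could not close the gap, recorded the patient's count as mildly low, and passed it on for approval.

This patient's count is probably normal. Continuous rotation clumps platelets, roughly doubling the three-hour loss in citrate to about 30%, so the customary allowance is too small. Divide the dilution-adjusted result by 0.70, which here brings it inside the reference range. Report the measured value, mark the estimate as approximate because patients and instruments differ, and confirm with a promptly counted fresh draw. Use EDTA, which barely changes with mixing, unless it clumps this person's platelets. Magnesium sulfate is stable upright but would have lost a similar amount on that mixer.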